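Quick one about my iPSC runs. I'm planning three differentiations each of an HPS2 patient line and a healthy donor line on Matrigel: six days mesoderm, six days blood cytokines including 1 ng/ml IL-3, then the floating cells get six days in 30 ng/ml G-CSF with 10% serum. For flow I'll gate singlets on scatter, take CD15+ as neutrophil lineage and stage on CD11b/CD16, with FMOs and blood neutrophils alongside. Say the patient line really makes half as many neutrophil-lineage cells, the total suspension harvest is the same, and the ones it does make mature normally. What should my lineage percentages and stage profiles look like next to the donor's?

The main thing to weigh is what else lands in your CD15 gate. CD15 is the same carbohydrate as SSEA-1, so some differentiating non-blood cells carry it, as do monocytes and eosinophils at lower levels. However, transferring only floating cells leaves most non-blood cells behind, serum encourages macrophages to stick down, and low IL-3 followed by G-CSF gives eosinophils little support. As a rough illustration, if the true fractions were 60% and 30% and a tenth of the remaining cells stained positive, you would read 64% and 37%. Hiding the deficit would require most of the replacement cells to be CD15-positive, which is unlikely.

The antibody can also do more than label. Many anti-CD15 clones are IgM and can agglutinate granulocytes, which your singlet gate would then discard. To erase a twofold difference, that loss would have to be heavy and fall mainly on the donor sample. With titrated antibody and cold staining at matched cell densities, it should be small, and your blood neutrophils would reveal serious clumping.

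Finally, ageing or roughly handled neutrophils shed CD16 and raise surface CD11b, which can shift their apparent stage. With both lines maturing normally and handled together, this should affect them similarly, although a viability dye is worth including.

Expect the patient's CD15+ percentage to be about half the donor's, for example 30% against 60%, with background perhaps narrowing the gap slightly. Within the CD15+ gate, the CD11b/CD16 profiles should essentially overlap, with the same proportions of double-negative, CD11b+CD16-low and double-positive cells. Expressed per total harvest, each stage will be roughly halved. Both lines will probably look less mature and dimmer for CD16 than blood neutrophils, which is normal for these cultures and does not indicate an HPS2 maturation block.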